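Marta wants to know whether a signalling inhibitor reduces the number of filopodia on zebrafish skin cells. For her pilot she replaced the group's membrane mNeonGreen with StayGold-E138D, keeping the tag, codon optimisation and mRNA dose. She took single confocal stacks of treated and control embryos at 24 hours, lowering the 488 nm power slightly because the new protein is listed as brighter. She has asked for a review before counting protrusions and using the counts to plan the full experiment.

Marta should retake the stacks before counting. E138D yields only about half of mNeonGreen's signal in these embryos, so her modest reduction left her with under half the accustomed intensity. Thin filopodia vanish into noise first, which could lower both counts and obscure an inhibitor effect.

The listed brightness applies to purified protein, and even a conservative reading can underestimate the necessary power twofold. In this setting mStayGold just equals mNeonGreen, and mBaoJin also falls below it. The family's strength is resistance to bleaching, and single stacks give little reason to ration light.

She should begin at double the mNeonGreen power and verify that figure, as it comes from one instrument. This means co-injecting each green mRNA with similarly tagged mScarlet3 mRNA, about 40 pg each, and imaging about 20 untreated embryos per construct identically. After subtracting laser-off backgrounds, she calculates B = mean E138D green/red ÷ mean mNeonGreen green/red. Below saturation, the right power is the original divided by B. Once fine protrusions are as clear as before, she should use that setting for both groups.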